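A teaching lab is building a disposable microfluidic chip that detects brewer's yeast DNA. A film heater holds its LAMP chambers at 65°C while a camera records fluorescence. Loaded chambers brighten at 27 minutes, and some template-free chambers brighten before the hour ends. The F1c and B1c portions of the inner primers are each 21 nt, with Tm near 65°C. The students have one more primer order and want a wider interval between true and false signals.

**1. Why might another design with the same specifications disappoint?**

It would leave the 12-17 nt range unexplored, where stems often give faster or cleaner amplification. On a chip, as in a tube, each stem closes within a single strand, which probably explains why a low calculated Tm is tolerated.

**2. What should the order contain?**

It should contain four FIP/BIP pairs in which both F1c and B1c lose 5′ bases, with all other segments and primers unchanged. Suitable lengths are about 17, 15-16, 14 and 12 nt, corresponding to stem Tm values around 57, 52, 47 and 40°C. Each whole primer needs a strict dimer check. Going down to 10 nt risks slowing the reaction.

**3. How should the students pick a winner?**

They should record replicate positive and template-free chambers for 90 minutes with every pair, since neighboring lengths can behave quite differently. Among pairs whose worst control is cleanest, the fastest wins. The suggested lengths have little testing behind them, so about 20 negatives and serially diluted real samples should follow on the chip.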